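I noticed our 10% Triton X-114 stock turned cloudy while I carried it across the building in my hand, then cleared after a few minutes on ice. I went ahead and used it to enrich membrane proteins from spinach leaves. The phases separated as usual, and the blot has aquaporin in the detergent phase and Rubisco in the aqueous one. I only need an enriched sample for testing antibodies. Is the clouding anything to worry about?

No, that is exactly what Triton X-114 should do. Its cloud point is around 22°C, so the warmth of your hand is enough to make the micelles aggregate, and cooling reverses it without harming the detergent. It is the same behavior that drives your phase separation.

With aquaporin in the detergent phase and Rubisco in the aqueous phase, the prep worked, and you can go ahead with the antibody tests. In future, just let the stock clear on ice and mix it before pipetting, since it can settle into layers of different concentration if left warm.

For the tests, run the detergent and aqueous phases side by side, ideally with some starting extract, so you can see whether each antibody's band is enriched where you expect. Heat samples in SDS buffer at 37 to 50°C for 15 to 30 minutes, because boiling can aggregate membrane proteins. Plant aquaporins often show a dimer as well as the monomer near 28 kDa, so a band at about twice that size needn't mean cross-reactivity.

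If the detergent ever distorts your lanes, dilute the sample or precipitate it with at least four volumes of cold acetone, which also removes much of the chlorophyll. Freeze the rest in small aliquots at -80°C so that every antibody is tested against the same material.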